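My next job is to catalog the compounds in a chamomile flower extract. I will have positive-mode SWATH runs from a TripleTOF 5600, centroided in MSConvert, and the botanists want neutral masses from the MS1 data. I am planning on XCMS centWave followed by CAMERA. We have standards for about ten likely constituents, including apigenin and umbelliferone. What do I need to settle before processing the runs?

I need the adducts and fragments to reach CAMERA, since they are its evidence for a mass. For standard mixtures and urine on TripleTOFs, centWave's default prefilter strips out most of them while sparing most [M+H]+ ions. Merely finding protonated apigenin would therefore tell me little. That behavior isn't confirmed for flower extracts, but I have no grounds to trust the default here.

My starting call will be `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01)`. I'll also bring down the `groupCorr` cutoff to keep related ions together, with an eye on false merges, since there is no agreed value. Unaccompanied ions will stay on my list as possible [M+H]+.

Then I'll repeat one file with `prefilter = c(3, 100)`. For my ten known constituents, making sure some are faint and some elute early, I'll tally correct neutral masses and how many co-eluting partners from the raw spectra survive. Unless the default holds up on both tallies, the whole catalog gets built with the filter off.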